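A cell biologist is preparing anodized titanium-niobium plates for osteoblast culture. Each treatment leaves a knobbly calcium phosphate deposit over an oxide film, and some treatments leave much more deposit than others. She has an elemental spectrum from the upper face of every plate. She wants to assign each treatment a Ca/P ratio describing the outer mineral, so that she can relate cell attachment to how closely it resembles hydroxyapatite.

Begin with how the signal forms. Each element's count sums its concentration at every depth, weighted by X-ray production and the chance of escape. At 12 kV, the beam reaches about 1–1.5 µm into dense apatite, so thin deposits blend with the underlying oxide. Standard quantification also assumes flatness. Knobs may absorb extra phosphorus X-rays, although that explanation is untested.

Write the face reading as R + b, where R is the section value. The term b can approach 0.5 and differs by treatment, so it survives subtraction and can reverse rankings.

Measuring R requires flat geometry and a chosen depth. Cut perpendicular to the plate, mount in conductive resin, polish, and verify the edge. Make at least three EDS line scans outward from the metal at 12 kV. Retain solid points in the outermost 2 µm, narrowing to avoid oxide, or 0.5 µm for coatings around 1 µm. For each scan, calculate

R = mean Ca atomic percent / mean P atomic percent.

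Report each treatment's mean, spread and face reading. Polishing may remove soluble calcium, and R's absolute accuracy is unestablished, so compare it with diffraction from uncut plates.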